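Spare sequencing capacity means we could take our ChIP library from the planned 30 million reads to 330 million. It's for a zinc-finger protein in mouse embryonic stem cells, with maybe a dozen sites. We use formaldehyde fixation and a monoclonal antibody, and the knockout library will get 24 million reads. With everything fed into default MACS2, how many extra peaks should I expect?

Notice that only one side of your comparison grows. The software then has to shrink that side mathematically, and there's no guarantee that this recreates the smaller experiment, let alone improves on it.

You'd be moving from near balance to about fourteen to one. With a sparsely binding factor, you could end up with half as many peaks, and be tempted to dismiss the missing ones as noise that better coverage had cleared away. No one has pinned down the reason. It's also thin evidence, from one factor and an early MACS2, so test it on your data.

The practical point is that internal scaling doesn't do what subsampling does. If you take the extra reads, draw five random subsets of about 30 million before removing duplicates. Call each against the knockout at defaults, and prefer those calls if the full library gives fewer.

To see whether more sites lurk below the cutoff, rerun the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is the fragment length. Expect hundreds of candidates, mostly noise. Keep those consistently passing an irreproducible discovery rate of 0.01 in pairwise comparisons, and, because subsets share their library's artifacts, confirm them in a biological replicate.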